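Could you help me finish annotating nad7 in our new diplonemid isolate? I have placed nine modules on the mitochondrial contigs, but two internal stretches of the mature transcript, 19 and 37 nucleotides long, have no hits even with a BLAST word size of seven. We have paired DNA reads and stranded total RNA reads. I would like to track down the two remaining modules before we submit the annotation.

You may already have them, as the ends of modules you have placed. Densely clustered A-to-I and C-to-U edits cut alignments short and can eliminate even seven-base seeds. Treat each gap separately.

Start with its two neighbours, because this test matters most. Pull 50 genomic bases beyond the upstream hit and 50 ahead of the downstream hit, on the transcript's strand. Collapse G into A and T into C in both flanks and cDNA, and walk into the gap from each side without indels. Both sides may contribute.

Next, return to the real bases. Every mismatch should have A or C in the genome and, respectively, G or T in the cDNA. Distrust tiny extensions, since four recoded bases fit by luck about once in sixteen tries. A remaining T run could be appended uridines.

Where the fit holds, move the boundary, annotate the edits and flag ambiguous bases. Check DNA reads for variants, and remap RNA with a reduced-alphabet aligner to find precursors retaining the flank. If both gaps close, submit nine modules.

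Real mini-modules remain possible, so search recoded contigs and raw reads for anything left, marking it unassigned until found.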